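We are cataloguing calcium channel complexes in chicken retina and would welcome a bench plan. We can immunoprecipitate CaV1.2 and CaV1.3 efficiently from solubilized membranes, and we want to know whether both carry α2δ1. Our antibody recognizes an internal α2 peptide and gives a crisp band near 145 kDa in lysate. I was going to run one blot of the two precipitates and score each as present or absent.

Add two antibodies before scoring anything: one to the α2 N terminus as your main probe, and one to δ1 for confirmation. Check that both recognize the chicken protein. The channels could carry differently modified α2δ1, and an internal antibody that misses one pool would make a shared subunit look exclusive, even with a crisp lysate band.

1. Prepare both channel precipitates and an IgG control. Verify bait capture and reserve some washed beads.
2. Share each reduced eluate among three blots, one per antibody, with lysate and the IgG precipitate on each.
3. Use gradient gels and 0.2 µm PVDF, because α2 runs at 140–150 kDa while δ1 is only about 17 kDa without sugars. Select secondaries that avoid comigrating IgG chains.
4. Heat the reserved beads at 100°C for 10 minutes in pH 7.7 phosphate buffer containing 0.5% SDS and 1% β-mercaptoethanol. After cooling, bring octylthioglucoside to 0.65%. Digest with PNGase F at 37°C for 18 hours alongside a mock reaction, then probe with both α2 antibodies. Expect authentic α2 near 100 kDa.
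5. Capture entire lanes, listing any band around 75 kDa separately as possible degraded α2.
6. Enter a channel as associated when the N-terminal and δ1 bands exceed IgG across independent preparations, even if the internal blot is empty. Enter “no detectable association” only when the bait is well recovered and all probes are negative.
7. Divide internal by N-terminal intensity for each channel, using unsaturated exposures. If the ratios differ, rerun with N-terminal signals matched. A persistent difference points to unequal epitope recognition.

Support for this problem is limited, and it may not occur in retina, which step 7 will help you judge. Interference by sugars is also unconfirmed. Only a missing band returning after digestion would support it, so digestion cannot substitute for the additional antibodies.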